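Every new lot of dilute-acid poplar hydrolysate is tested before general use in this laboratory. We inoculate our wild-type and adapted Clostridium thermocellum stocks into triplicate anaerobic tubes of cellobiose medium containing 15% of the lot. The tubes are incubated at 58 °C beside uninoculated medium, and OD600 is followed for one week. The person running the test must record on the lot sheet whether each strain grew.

1. Set up hydrolysate-free tubes from the same inocula, so that a failed stock is not mistaken for an inhibitory lot.

2. Read the uninoculated medium against water. Both strains may lighten hydrolysate, even to the point of negative OD600 against the uninoculated tube, and lost color can cancel modest growth. This reading shows the most signal that could be concealed.

3. Withdraw a sample from every tube directly after inoculation and on each following day. Growth must be judged from a measured starting point.

4. Mix the sample and read it against water. Centrifuge it, then read the clear supernatant straight away, keeping dilution and path length constant. Both readings will then contain the same dissolved color.

5. Record cell OD as whole-sample OD minus supernatant OD for each tube on each day. This step matters most, because an uninoculated tube cannot reproduce color loss caused by cells, and that loss may vary with strain and time.

6. Put uninoculated medium through the same procedure. A drop after spinning reveals precipitate that could pass for cells. Subtracting a culture's supernatant reading from the uninoculated supernatant reading estimates the fading. If they match throughout, the ordinary blank is adequate.

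7. Enter "growth" when cell OD increases beyond the scatter among replicates, since smaller changes may be noise.

8. Confirm level or doubtful results with cell counts or washed-pellet protein, and include a growing tube for comparison. Fading is only qualitatively documented, so the subtraction needs checking on each lot. Use sugar loss and product formation only as support, measured from time zero, because the lot supplies sugars and acetate.

9. Enter confirmed negatives as "no growth within seven days," since inhibited cells can start later. If a flat trace has neither supernatant readings nor a biomass check, enter "growth unresolved" and repeat it.

10. If cellulose replaces cellobiose, measure pellet protein or nitrogen instead, because the solids spin down with the cells.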